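A sound molecule looks useless when too little of it occupies the compartment where it works.

One fluorescent sensor for the metabolite NADPH responds well in a tube, yet fails to accumulate in mitochondria despite carrying a suitable address tag. Shortening the linker between its halves allows delivery, for unknown reasons.

Likewise, macrophages can be rich in the channel CALHM6 and release no detectable ATP through it under a treatment that opens its relative. It probably waits inside until activation brings it to the surface. In neither case does abundance establish position.

Exercise.

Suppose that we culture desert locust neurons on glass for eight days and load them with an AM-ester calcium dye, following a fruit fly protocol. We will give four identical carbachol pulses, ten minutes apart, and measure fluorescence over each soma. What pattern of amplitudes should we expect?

Solution. The dye needs the cytosol as the sensor needs mitochondria and the channel needs the surface, and loading doesn't guarantee that it stays there. Cultured migratory locust neurons rapidly sequester and expel several common AM dyes. Desert locust cells may do likewise, giving small, shrinking peaks that resemble desensitization.

Because the suspected fault is removal after entry, try a better-retained dye. Start with Cal-520 AM, which works in the migratory species, at 8 µM for 90 minutes at 30 °C. Before interpreting amplitudes, give the ionophore calcimycin at 5 µM, early in some dishes and late in others. It bypasses receptors, so well-retained dye should respond strongly at both times.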